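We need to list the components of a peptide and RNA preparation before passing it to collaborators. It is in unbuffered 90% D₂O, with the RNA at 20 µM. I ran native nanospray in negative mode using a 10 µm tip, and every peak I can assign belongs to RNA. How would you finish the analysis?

Most people would correct the masses for deuterium and report the peptide as absent. However, D₂O itself can wipe out negative-ion peptide signals while sparing RNA, apparently through heavy sodium adduction.

First spray a matched H₂O preparation, holding concentration and tip size constant, and record both polarities for each solvent. Peptide loss in D₂O that is much worse in negative mode points to suppression. Tips near 1 µm, ammonium acetate or in-source activation can restore some signal, though activation may disrupt complexes. Few analytes have been examined, so let your own control decide.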